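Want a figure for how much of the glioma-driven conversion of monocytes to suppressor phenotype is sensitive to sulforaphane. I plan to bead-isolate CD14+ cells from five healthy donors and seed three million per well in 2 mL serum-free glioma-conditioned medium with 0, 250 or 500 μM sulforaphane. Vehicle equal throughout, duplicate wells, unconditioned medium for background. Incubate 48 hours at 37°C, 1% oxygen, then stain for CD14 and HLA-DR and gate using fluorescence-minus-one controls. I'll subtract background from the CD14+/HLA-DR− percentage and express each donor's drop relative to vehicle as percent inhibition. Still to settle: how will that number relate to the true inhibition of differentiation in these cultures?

The calculation assumes that treated and vehicle wells contain comparable living monocytes, so the first question is whether the cells survive. Sulforaphane is a reactive electrophile, usually used at about 1–10 μM, and it commonly becomes toxic in the tens of micromolar. My doses are 25–50 times the top of that working range. They last 48 hours, with no serum protein to take up any of the compound. Glutathione will be depleted and protein thiols widely modified, so I should expect most or all of the monocytes to die at both doses.

Dead cells lose surface markers, bind antibody nonspecifically and fragment out of the scatter gate. Loss of CD14 or nonspecific HLA-DR staining would empty the CD14+/HLA-DR− gate and look like strong inhibition, possibly above 100% after background subtraction. Vehicle, unconditioned medium and fluorescence-minus-one controls cannot correct this, because none measures killing by the drug. A viability dye would reveal it but leave few cells to analyse.

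I should first titrate roughly 0.5–20 μM in the same medium and oxygen, with a viability dye and counting beads, including floating and adherent cells. Only doses that keep live-cell recovery near that of vehicle should go forward.

As planned, the number will have no usable relationship to inhibition of differentiation. It will mainly reflect cell death, and the doses must come down before I can get the figure I want.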